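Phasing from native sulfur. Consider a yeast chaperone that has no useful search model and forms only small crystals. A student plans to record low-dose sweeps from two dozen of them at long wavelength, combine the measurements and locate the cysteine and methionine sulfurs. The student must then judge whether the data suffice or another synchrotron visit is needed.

Weak anomalous differences can be present in unmerged measurements yet vanish during scaling and merging. In minimally damaged Ric-8A crystals, a mostly default AIMLESS merge reveals almost no sulfur sites, while phenix.scale_and_merge exposes about 90% of them. For another protein, such as this chaperone, that program is the starting point, and its benefit needs checking. The student should supply every unmerged sweep, however weak alone, inspect the half-set anomalous correlation and run SHELXD. Further collection should be booked only if that merge also lacks usable signal.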